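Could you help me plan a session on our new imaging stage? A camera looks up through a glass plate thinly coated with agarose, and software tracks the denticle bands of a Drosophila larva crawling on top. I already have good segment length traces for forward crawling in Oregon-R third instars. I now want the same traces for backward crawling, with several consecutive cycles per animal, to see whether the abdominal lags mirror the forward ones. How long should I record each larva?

Longer recordings will help little, because undisturbed larvae seldom back up for more than two waves, and a poke acts only briefly. Give them a lasting stimulus by tying one filament of dental floss around the thorax and leaving it on. This induces bouts of 3–10 backward waves.

Tease out the filament, make an overhand loop, and slip it over the head of a rinsed, blotted larva. Tighten it ahead of the first abdominal denticle band until it indents without cutting, then trim the ends so they cannot confuse your tracker. Tightness and success rate are not established, so practice on spare animals. If peristalsis stops, tie a fresh larva more loosely.

Wait 30 seconds, record for 1–2 minutes at 30 frames per second, and keep straight bouts of at least three waves. Analyze A1–A7 only, expecting lags near a tenth of a cycle per segment.

Call the behavior constriction-induced backward crawling. Its abdominal phases are not detectably different from those of the isolated nervous system, but its speed may differ from that of spontaneous reversals.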